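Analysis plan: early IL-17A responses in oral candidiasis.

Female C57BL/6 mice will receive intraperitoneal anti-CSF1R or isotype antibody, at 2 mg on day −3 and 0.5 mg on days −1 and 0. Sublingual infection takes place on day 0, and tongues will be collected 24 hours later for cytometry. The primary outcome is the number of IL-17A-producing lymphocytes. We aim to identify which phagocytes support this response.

Count Langerin⁺ and Langerin⁻ phagocytes separately before assigning the outcome to any cell type. Although this antibody clears macrophages in many organs, the expected loss here is of Langerin⁺ dendritic cells. The mostly macrophage-like Langerin⁻ fraction should persist at about control levels, and its survival will not count as treatment failure.

Suspensions will be prepared with trypsin, collagenase IV and DNase I, without a gradient. Live CD45⁺CD11c⁺MHCII⁺ events will be split into four subsets by Langerin and CD11b, with Ly6C⁺CCR2⁺ recruits tallied separately. CD64 will not determine lineage, since tongue Langerin⁺ dendritic cells express it strongly.

Bead-derived totals will be compared between infected arms, as infection itself shifts both fractions. Uninfected arms with and without blockade will be added to assess residents. We will report confidence intervals because prior evidence is limited and a nonsignificant difference can hide partial loss.

If selective depletion is confirmed and IL-17A producers decline, the leading explanation will be loss of dendritic cell IL-1β, IL-6 and IL-23. Altered function in surviving cells will remain an alternative.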